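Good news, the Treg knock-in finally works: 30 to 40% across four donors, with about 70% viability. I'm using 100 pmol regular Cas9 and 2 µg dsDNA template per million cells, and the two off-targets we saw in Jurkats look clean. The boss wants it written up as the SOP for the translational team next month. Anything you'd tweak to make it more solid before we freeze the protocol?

Those are good numbers, and the main thing I'd strengthen is the off-target evidence. Two clean sites from Jurkats don't establish specificity in donor Tregs, because a cell-line screen can miss sites that are edited in primary cells. Run GUIDE-seq in primary T cells or CHANGE-seq on donor DNA, and add variant-aware predictions, keeping those that no assay flagged. Deep sequence the combined list in edited and mock Tregs from your four donors, and record the detection limit. Start now, since this takes longest.

I'd also compare high-fidelity Cas9 (R691A) with your current enzyme at 50 and 100 pmol in two donors, because switching after the freeze means revalidating. Adopt it if knock-in holds, resequencing any edited off-targets, and otherwise keep regular Cas9 provided the broader panel is clean. Try 1 µg template alongside, since dsDNA drives much of the toxicity. At 70% viability, I wouldn't change template format.

Confirm that the expanded cells are still Tregs using FOXP3 and Helios staining, TSDR demethylation and a suppression assay. Sequence both insertion junctions, and use ddPCR to check copy number and loss around the target.

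In the SOP, specify sort purity, activation timing, guide ratio, pulse program, cell density, template quality and recovery conditions. Set acceptance limits with some headroom, such as 25% knock-in and 60% viability on a defined day. Finally, have someone from the translational team run the draft unaided at their intended scale, which will expose the steps you do without thinking.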